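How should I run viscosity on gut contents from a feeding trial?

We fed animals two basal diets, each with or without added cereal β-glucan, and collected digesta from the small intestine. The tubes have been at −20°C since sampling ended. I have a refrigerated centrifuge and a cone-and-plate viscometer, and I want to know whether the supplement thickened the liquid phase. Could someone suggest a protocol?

Most people would thaw gently, spin and read the supernatant. That can hide essentially the whole β-glucan effect, probably because freezing aggregates the polymer and gentle thawing fails to redissolve it. Measure both with and without heating, controls included.

1. Thaw and mix each tube, setting aside some whole digesta.
2. Spin at 12,000 × g for 10 minutes and divide the supernatant in two.
3. **Heat one half in a sealed tube at 80°C for 10 minutes**, then mix and cool it. Leave the other half unheated.
4. Read both under identical conditions, such as 20°C and 129 s⁻¹. Choose a cone that can cope with a rise of more than a hundredfold.
5. Report both values. Within each basal diet, the effect is heated supplemented viscosity minus heated control viscosity. Expect heat alone to roughly double the controls, so an unheated baseline would inflate your answer.
6. Analyze log-transformed values, or use a gamma model with a log link, to handle the spread.

Three further checks are sensible, though untested. Spinning may discard aggregated polymer, so pilot heating the reserved digesta before centrifugation, then keep to one order. Bear in mind that this may also extract material that never dissolved in the gut. Next, add lichenase to a heated, cooled aliquot, where a drop toward control values points to β-glucan. Finally, if you can get new digesta, read it fresh and again after freezing, with and without heat. Each stored reading divided by the fresh one estimates recovery.

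The mechanism is unproven, and heated values describe recoverable thickening capacity, which may differ from viscosity in the animal. For physiological values, use fresh, unheated material. Either way, a supernatant leaves out thickening by insoluble particles.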